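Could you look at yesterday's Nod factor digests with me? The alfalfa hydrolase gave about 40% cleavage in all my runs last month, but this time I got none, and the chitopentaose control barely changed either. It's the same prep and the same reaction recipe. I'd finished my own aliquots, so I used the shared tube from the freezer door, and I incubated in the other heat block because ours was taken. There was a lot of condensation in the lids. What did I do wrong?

Possibly nothing. My best bet is that the shared tube had lost activity, assuming that was the enzyme. The chitopentaose failing too points away from your Nod factor, and a tube in the freezer door gets repeated warming and thawing, so it can die while aliquots of the same prep stay fine.

The other suspect is the heat block running hot or being left on someone else's setting. Condensation is weak evidence, because it also forms at 37 °C under an unheated lid. If much of a small reaction ended up in the lid, though, the concentrated remainder could have suffered. Put a thermometer in a tube of water in that block for 15 minutes, before changing any settings, and ask whether anyone used it during your run.

Then run a small test with chitopentaose alone to save Nod factor. Try the shared enzyme in both blocks, alongside an untouched aliquot if anyone has one, plus a no-enzyme control. Mix the thawed stock gently before pipetting, and use your usual recipe and time. If the shared enzyme fails in both blocks while the untouched one works, it's the tube. If reactions fail only in the borrowed block, it's the incubation. If everything fails, make fresh buffer and check its pH.

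If the tube is dead and there's no other stock, purify a new batch, since adding more damaged enzyme won't give results comparable with last month's. Snap-freeze single-use aliquots with about 10% glycerol and keep them at minus 80 °C. For the repeat, use an air incubator or a thermocycler with a heated lid to limit condensation, and spin the tubes before opening them.

Keep whatever is left of yesterday's digests. The Nod factor is probably intact, so you can recover it by butanol extraction or on a C18 cartridge if you're short.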